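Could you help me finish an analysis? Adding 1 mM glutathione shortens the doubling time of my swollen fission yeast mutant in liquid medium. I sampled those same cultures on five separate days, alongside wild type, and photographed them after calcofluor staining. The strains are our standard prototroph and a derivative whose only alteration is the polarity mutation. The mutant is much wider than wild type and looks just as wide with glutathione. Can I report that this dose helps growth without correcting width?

Images like yours arise when cells finish growing under each condition and then receive a dye that outlines the wall and septum. The widths record what the cells built before they were stained.

A flat result can mislead when cells grow while expressing an actin reporter such as Lifeact-GFP, which may partly correct shape and leave less for a supplement to do. Your mutant's only alteration is the polarity mutation, so there is no reporter to cause that problem. The ordinary comparison of treated and untreated cells is right, and you need no extra strains for it.

1. Code the filenames so that you score blind, and apply the same inclusion rules to every image.

2. Measure width at the septum. Record septum curvature, septum number and staining intensity separately, because one can change without the others.

3. Average the widths within each culture. Your sample size is five days, however many cells you measured.

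4. For each day, subtract treated mutant width from untreated mutant width. Report the mean difference with its 95% interval, which is the mean ± 2.78 × s/√5, where s is the standard deviation of the five differences.

5. Compare that interval with the gap between untreated mutant and wild type. If its upper end is a small fraction of the gap, you have excluded substantial correction. If it includes both zero and a worthwhile improvement, you need more replicates. Check treated wild type for any general effect on size.

6. Analyse doubling times with the same pairing. Because growth and shape came from the same cultures, you can compare the two outcomes directly.

If the width interval is tight around zero and the growth benefit holds, go ahead and report that 1 mM glutathione improves growth without measurably correcting width in this strain under these conditions.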